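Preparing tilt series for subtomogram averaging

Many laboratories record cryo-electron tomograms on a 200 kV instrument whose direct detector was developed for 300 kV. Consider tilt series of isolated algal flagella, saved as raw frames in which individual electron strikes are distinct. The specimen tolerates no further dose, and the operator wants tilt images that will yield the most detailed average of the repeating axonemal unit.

Strikes should be sorted by area before they are summed. After gain correction and thresholding, count the connected pixels in each. A strike of one to four pixels goes at its sub-pixel centroid. A bigger one contributes a single count divided evenly across its area, so that a six-pixel strike adds one sixth to each pixel.

Centroids are unsuitable for big strikes because a faint skirt of charge, attributed to backscattering, draws them off the true arrival point. Choosing the most intense pixel reduces that error. Even division does better still, since it softens the fine-scale noise that uncertain positions create. Small strikes are already well located and should not be spread.

At 200 kV, about one strike in ten is big, and the signal-to-noise gain is modest, approaching a tenth at half Nyquist. Expect more at 120 kV and little at 300 kV.

Experience is confined to one detector model. Confirm the boundary by averaging each strike size separately, at matched counts and alignments, and noting where half-map agreement falls steeply. Then redo motion correction and all later alignment with the recounted frames.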